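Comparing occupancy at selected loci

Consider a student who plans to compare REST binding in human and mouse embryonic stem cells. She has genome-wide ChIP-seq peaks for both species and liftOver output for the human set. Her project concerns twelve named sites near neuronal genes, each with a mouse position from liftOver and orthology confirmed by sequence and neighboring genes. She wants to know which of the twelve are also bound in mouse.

The student should use the liftOver coordinates directly. A second, independently built alignment matters when an investigator counts or characterizes peaks said to have no counterpart, because one source can place peaks that another misses. Her question involves no such group. All twelve sites have confirmed mouse orthologs, and placing other peaks elsewhere in the genome would not alter any of her answers.

The analysis is an ordinary interval comparison. She takes the twelve mouse intervals and intersects them with the mouse REST peaks. An overlap of at least one base makes a site conserved in binding. A site with no overlap is recorded as alignable but unbound in the mouse cells.

A suitable table has one row per site, giving the gene name, the human coordinates, the mouse coordinates and any overlapping mouse peak. Its caption states the assemblies and the overlap rule. She can complete this table from the files in hand and report how many of the twelve selected sites are bound in both species.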